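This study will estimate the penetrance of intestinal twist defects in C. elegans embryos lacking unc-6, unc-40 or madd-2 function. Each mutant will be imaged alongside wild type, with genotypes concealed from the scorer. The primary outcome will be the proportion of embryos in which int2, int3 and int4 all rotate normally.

Conventional scoring accepts dorsal and ventral nuclei as evidence of rotation, but these mutants can show that arrangement in defective rings. Although the observation is only qualitative, relying on nuclei risks understating penetrance.

We will therefore image labelled membranes in uncompressed, stage-matched embryos at 393–441 minutes, scoring boundaries against the dorsal and ventral midlines in transverse confocal projections. Direction will be recorded separately by low-intensity time-lapse, since fully rotating mutant int2 rings usually turn the wrong way. Provided most controls complete all three rotations, boundary scores will determine penetrance.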